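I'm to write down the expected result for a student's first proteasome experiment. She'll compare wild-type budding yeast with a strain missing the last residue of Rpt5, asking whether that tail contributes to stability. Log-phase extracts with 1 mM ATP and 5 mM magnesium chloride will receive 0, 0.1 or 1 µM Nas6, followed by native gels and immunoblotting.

A minimal edit is standing in for loss of function, which makes me pause. That misleads when the altered part retains enough activity to pass the test as normal. It happens with Rpt2: remove one residue and Nas6 causes no detectable dissociation, perhaps because the rest of the docking motif holds on. Its contribution appears when all three residues are removed.

Her subunit is Rpt5, though, where losing the final residue is known to be enough for Nas6 sensitivity. She only wants to know whether the tail contributes, and this allele will tell her.

She can go ahead as planned. Relative to its untreated extract, the mutant should lose doubly capped proteasomes and gain free regulatory particle as Nas6 rises, while wild type stays assembled.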